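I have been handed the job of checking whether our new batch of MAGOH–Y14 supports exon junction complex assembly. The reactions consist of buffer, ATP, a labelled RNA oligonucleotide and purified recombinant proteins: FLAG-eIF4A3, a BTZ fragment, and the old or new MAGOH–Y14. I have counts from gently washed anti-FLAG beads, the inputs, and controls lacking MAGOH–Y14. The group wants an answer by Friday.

In splicing extracts, eIF4A3 can bring down RNA just by associating with spliceosomes. There I would add 1% Empigen BB, which removes that association but spares the clamped complex, even without crosslinks.

These tubes contain only purified components, though, so there is no spliceosome to recruit anything. The gentle washes will do. Any binding by eIF4A3 and BTZ alone is covered by the control lacking MAGOH–Y14. I will subtract those counts, divide by total input, and compare the new batch with the old as usual.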